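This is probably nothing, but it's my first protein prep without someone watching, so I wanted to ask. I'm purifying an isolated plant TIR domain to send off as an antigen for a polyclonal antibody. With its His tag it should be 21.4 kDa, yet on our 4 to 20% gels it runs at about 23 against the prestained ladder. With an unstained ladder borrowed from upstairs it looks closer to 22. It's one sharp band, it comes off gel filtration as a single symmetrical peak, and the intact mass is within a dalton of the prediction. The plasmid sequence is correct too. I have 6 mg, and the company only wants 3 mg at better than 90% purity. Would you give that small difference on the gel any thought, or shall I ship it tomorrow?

Ship it tomorrow. Nothing is wrong with your protein. Intact mass is far more accurate than a gel, and yours matches the prediction. A difference of 1 to 2 kDa on SDS-PAGE is routine, especially with a His tag, and prestained markers are only approximate because the dye alters their migration.

Before you pack it, I'd do the following:

- Check the company's buffer and concentration requirements. PBS at around 1 mg/mL or more is usually welcome, but ask before exchanging a buffer your protein is happy in.
- If you haven't already, run 5 to 10 µg in one Coomassie lane to document better than 90% purity, since light loading hides contaminants.
- Send a little over 3 mg, on dry ice unless they specify otherwise, with the gel image, concentration and buffer composition. Thaw a small test aliquot first to check it stays clear, and avoid a weekend arrival.
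- Ask for preimmune serum from each animal, ideally to screen against your plant extract before immunisation, as some rabbits already recognise plant proteins.

Snap freeze the rest in small aliquots and keep it at −80 °C. You'll want it as a western positive control and for affinity purifying the antibody. That's a very good first solo prep.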